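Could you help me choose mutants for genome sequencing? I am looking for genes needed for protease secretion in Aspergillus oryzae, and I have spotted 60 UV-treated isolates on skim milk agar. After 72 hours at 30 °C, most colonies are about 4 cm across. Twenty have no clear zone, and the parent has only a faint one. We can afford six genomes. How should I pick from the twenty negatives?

Please retest before paying for genomes, because those twenty may secrete normally. Even your parent barely shows a zone, which suggests that mycelium is covering the agar as fast as it clears. You could end up sequencing your quickest spreaders. Reading at 48 hours may only leave you with too little enzyme to see.

Replate all 60 and the parent in replicate, with about 1,000 conidia per spot, on equally deep, nitrate-free milk agar. Give them 3 days at 30 °C and trace their outlines. Then comes the step that matters most: bag the plates and leave them at 4 °C for 7 days. The colonies stall, but enzyme already released keeps working outward, so concealed halos can emerge.

Pilot this first to see that the outlines hold, the parent clears and uninoculated agar stays cloudy.

On day 10, record colony and clearing diameters and halve their difference. Shortlist isolates consistently well below the parent, since the ability to resolve small differences is untested. Assay their supernatants at your working pH and temperature, and sequence up to six with confirmed defects.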